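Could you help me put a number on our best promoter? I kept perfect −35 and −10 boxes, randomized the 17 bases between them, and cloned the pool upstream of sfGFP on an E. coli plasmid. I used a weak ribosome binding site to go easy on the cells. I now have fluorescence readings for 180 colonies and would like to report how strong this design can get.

First check whether most variants died before forming colonies, which can happen even with weak translation. Repeat the assembly in replicate beside a 15 bp spacer library and one without boxes, matching DNA amounts and competent cells. Divide your colony count by each control's count, then sequence several dozen clones per library. A shortfall beyond replicate variation, or motifs enriched over the controls, suggests selection. Those motifs may save cells by damping transcription. If you find selection, call your best promoter the strongest recoverable in this construct. Extra picking cannot retrieve lethal variants.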